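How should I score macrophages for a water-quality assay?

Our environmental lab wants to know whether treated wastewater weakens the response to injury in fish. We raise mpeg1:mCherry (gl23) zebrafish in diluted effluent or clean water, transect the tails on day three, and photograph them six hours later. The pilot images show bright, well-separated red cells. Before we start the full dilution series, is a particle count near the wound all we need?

You need a neutrophil marker too. The gl23 transgene labels some neutrophils, and six hours is around their peak arrival time. Effluent that only holds back neutrophils could therefore lower your red count and appear to harm macrophages. Better focus or a nuclear label would leave that mistake intact.

The most useful change is to cross your fish to mpx:GFP (i114) and run the series on offspring carrying both reporters. Then proceed as follows.

1. Collect red and green stacks through the entire tail. Use siblings with one transgene to choose thresholds and check for leakage between channels.
2. Count within fixed landmarks, such as the end of the caudal vascular loop and the wound margin.
3. Inspect individual slices and tally red-only cells (R), green-only cells (G), and cells whose outline is filled by both colors (D). Resolve stacked cells separately. A red cell containing only green specks stays in R, since it may have swallowed neutrophil material.
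4. For each larva, report R as macrophages and G + D as neutrophils.
5. For every dilution and the control, calculate D/(R + G + D). The proportional excess in a red count is D/R.

Expect D to be roughly 14% of labeled cells. If real macrophages account for 40%, a particle count would run about a third too high.

To check the assignment, film a few tails. The D cells should be rounder, quicker and straighter in their travel than the R cells. Confirm any important effluent effect with a csf1r reporter, ignoring its pigment cells.

Do not use 14% as a standard deduction. It rests on limited evidence, and the overlap is nearer 2% with mpeg1:GFP and mpx:mCherry. Your own two-color counts will show what applies in each exposure group.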